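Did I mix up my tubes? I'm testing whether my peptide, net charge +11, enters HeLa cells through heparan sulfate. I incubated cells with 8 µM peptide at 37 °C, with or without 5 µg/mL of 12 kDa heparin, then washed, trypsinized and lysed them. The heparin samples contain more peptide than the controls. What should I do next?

Most people would strip the surface harder, but that peptide may really be inside. When peptide outnumbers sites on long heparin, uptake can increase severalfold, probably because cells endocytose aggregates.

Your chains are at 5/12 ≈ 0.42 µM, giving nineteen peptides each. Capacity is roughly chain charge over peptide charge, or 55/11 = 5.

Ratios alone can't predict direction, since some labs see inhibition at low doses. Titrate from 1 to 120 µg/mL, expecting competition from around 60. If aggregates are responsible, your boost should become inhibition at 4 °C, against a cold control, and vanish with short fragments.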